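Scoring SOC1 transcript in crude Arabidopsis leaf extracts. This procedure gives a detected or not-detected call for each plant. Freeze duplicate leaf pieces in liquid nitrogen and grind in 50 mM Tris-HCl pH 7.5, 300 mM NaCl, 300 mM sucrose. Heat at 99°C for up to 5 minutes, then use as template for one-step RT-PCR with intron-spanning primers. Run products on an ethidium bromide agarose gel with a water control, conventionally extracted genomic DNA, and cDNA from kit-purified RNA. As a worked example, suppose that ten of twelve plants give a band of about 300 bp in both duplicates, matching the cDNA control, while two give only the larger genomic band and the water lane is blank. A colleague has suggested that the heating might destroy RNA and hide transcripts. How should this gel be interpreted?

I picture a SOC1 message going through this. Freezing preserves it before the leaf can change its expression. On thawing it meets leaf RNases, until heating unfolds many of them. It then spends up to five minutes at 99°C, where its backbone can hydrolyse. But the buffer has no added magnesium and is not alkaline, and Tris becomes more acidic when hot. I expect some nicking, whereas hiding the transcript would require nearly every copy to break within the 300-base target. Ten plants giving that product in both duplicates show that enough survives this treatment.

Could the two other extracts have suffered unusual RNase damage while waiting? Their genomic bands show that PCR worked, though not that RNA survived. Still, duplicate pieces handled like the other ten would both have to fail, so low or absent transcript is likelier.

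I would score ten plants as SOC1 detected, since their bands match spliced cDNA, differ from genomic DNA and are absent from the water lane. The other two are not detected, which means below this assay's limit. The heating gives me no reason to change those calls, and I would add a reference transcript only to make a stronger claim that SOC1 is off.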